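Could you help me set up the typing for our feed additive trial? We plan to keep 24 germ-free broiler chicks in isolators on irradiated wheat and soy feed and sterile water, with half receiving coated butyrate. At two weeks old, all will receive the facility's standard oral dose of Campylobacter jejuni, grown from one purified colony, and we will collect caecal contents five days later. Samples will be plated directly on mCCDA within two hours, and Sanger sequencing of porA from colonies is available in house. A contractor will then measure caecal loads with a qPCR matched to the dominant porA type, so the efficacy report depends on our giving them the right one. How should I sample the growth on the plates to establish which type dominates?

What could make more than one type appear on these plates? I would ordinarily suggest many colonies per bird, because conventional chickens can carry several strains. Here, though, the birds are germ-free, their feed and water are treated, and the dose comes from one purified colony. I therefore expect one type, that of the inoculum.

Could porA change within the birds? It encodes a surface protein, so a mutant could be selected, perhaps by maternal antibody. But there is no second strain to donate an allele, and five days gives little time for a new antibody response. A mutant might rise in an occasional bird, but I would not expect the same replacement across the trial.

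Could butyrate or the plating change the winner? Butyrate may alter loads, and mCCDA may recover stressed cells imperfectly, but neither has competing strains to choose between. Prompt direct plating also leaves little opportunity for overgrowth.

What if an isolator were breached or the stock mislabelled? I have no reason to suspect either. A foreign strain that dominated an isolator would show up in a handful of isolates, and sequencing the actual dose avoids relying on its label.

Would many colonies per plate, or pooled sweeps, tell me anything useful? Extensive picking might uncover rare variants, but these would not change the contractor's target. Sanger reads from sweeps should simply return the same sequence as single colonies.

What would I do, then? I would treat the typing as confirmation of identity. Pick one well-isolated, typical colony from each of about three birds per treatment, making sure every isolator is represented, and sequence porA in both directions alongside the inoculum. I am highly confident that they will match, and that shared sequence is the one to send to the contractor.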